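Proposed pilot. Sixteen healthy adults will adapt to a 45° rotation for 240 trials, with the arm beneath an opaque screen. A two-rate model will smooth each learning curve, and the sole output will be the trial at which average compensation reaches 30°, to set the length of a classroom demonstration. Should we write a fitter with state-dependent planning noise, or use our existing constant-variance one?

Review. Sight of the hand would be the first concern, but the screen prevents it. The existing fitter does freeze something uncertain, and errors in a frozen part can spread to the rest, as when assuming Gaussian scatter makes an animal-tracking model invent behavioural switches. In adaptation, fast planning noise probably increases with the fast state, so constant-variance fits overstate execution noise and understate planning noise.

That may well happen here, but it does harm only when the conclusion depends on how variability is divided. This pilot uses just the mean curve, which is nearly identical under the two noise models. New code would give practically the same demonstration length.

1. Fit each participant with the existing constant-variance program.
2. Average the fitted learning curves.
3. Read off the first trial at which compensation reaches 30°, and schedule the demonstration accordingly.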